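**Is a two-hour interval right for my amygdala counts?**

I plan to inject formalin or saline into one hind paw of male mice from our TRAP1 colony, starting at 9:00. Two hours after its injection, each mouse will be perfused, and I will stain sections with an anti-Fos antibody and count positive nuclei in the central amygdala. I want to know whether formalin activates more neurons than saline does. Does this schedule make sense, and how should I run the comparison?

**Best answer**

Yes, keep the two hours.

Timing causes trouble in these mice when you use 4-hydroxytamoxifen (4-OHT) to tag formalin-activated neurons permanently. Paw saline alone raises central amygdala tagging when 4-OHT follows at two hours, so early dosing risks capturing cells that respond to any injection. For that job, you wait five hours, when saline tagging is near baseline and formalin tagging is still high.

You are detecting Fos protein with an antibody, so the TRAP system plays no part in your readout. You need to fix the tissue while that protein is near its peak, and your saline group accounts for the response to being injected. Waiting five hours would take you past the peak.

1. Assign mice randomly to formalin or saline, and give both groups the same habituation to handling.
2. Inject the same volume into the same paw in both groups. Mix the order of treatments, and stagger the injections to match your perfusion pace.
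3. Keep the mice in the same quiet conditions until collection.
4. Two hours after each injection, deeply anesthetize the mouse and perfuse with PBS followed by 4% paraformaldehyde.
5. Postfix and cryoprotect all brains identically. Cut coronal sections through the central amygdala, keeping track of left and right.
6. Block the sections, incubate with the Fos antibody, wash, and apply the secondary antibody. Include both groups in every staining batch.
7. Image matched levels with identical settings, and count nuclei blind to treatment using one threshold.
8. Average the sections to get one value per side for each mouse, so that mice are your replicates.
9. Compare formalin with saline, and report the difference with its confidence interval. Some Fos in the saline group is expected, and the excess over it is your formalin effect.

Go ahead and book the first perfusion for 11:00.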